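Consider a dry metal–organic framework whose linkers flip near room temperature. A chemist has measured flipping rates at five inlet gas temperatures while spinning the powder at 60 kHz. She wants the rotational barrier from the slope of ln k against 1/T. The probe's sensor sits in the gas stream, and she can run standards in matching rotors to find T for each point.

Establish the temperature span with an independent thermometer, such as methanol, and compare both KBr thermometers against it. The reason follows from how each number arises.

The sample temperature is T = T_set + h, where h includes frictional heating. Hence ΔT = ΔT_set + Δh. Since Δh need not vanish, reproducing ΔT_set validates nothing.

The barrier is E = R·T_cold·T_hot·ln(k_hot/k_cold)/ΔT. A 10 K offset near 300 K changes E by about 7%, whereas a span overstated by half lowers it by about a third. The span therefore matters most.

Bromine relaxation, in seconds and kelvin, follows T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, calibrated over roughly 20–296 K. Differentiating gives only about 0.5% per kelvin near ambient, so a 2% error becomes 4 K. Although usually the better KBr thermometer at cryogenic temperatures, T1 here can overstate spans by half and depart from the shift reading by around 10 K. The cause is unsettled.

The bromine shift falls 0.025 ppm per kelvin, so T = T_ref − (δ − δ_ref)/0.025. Being a difference between spectra, it requires drift correction and a slow-spinning anchor of known temperature.

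Methanol's hydroxyl line approaches its methyl line as warming weakens hydrogen bonding. Drift cancels in their separation s, in ppm, and T = 409.0 − 36.54s − 21.85s² across about 180–330 K.

Accordingly, run KBr and sealed neat methanol at three or more settings under the framework's spinning and flow conditions. Compare levels and spans separately. Choose methanol when a second span lies within 1–2 K of it, and report discrepancies without averaging, which would import an outlier's bias. If all differ, give E on each scale.

Standards cannot capture the framework's own radiofrequency heating. Laboratories also differ in what they find, so verify the discrepancy on your equipment.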